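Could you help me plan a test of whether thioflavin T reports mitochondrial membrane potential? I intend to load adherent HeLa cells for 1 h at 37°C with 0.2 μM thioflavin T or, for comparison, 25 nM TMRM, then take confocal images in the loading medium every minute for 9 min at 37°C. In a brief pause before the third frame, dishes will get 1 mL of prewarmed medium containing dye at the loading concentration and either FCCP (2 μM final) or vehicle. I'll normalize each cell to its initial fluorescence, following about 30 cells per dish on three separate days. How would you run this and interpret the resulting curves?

Run it as planned. If thioflavin T reports potential, its mitochondrial signal should fall within a few minutes of FCCP addition, as TMRM's does, while vehicle curves stay near baseline. That is the likely result, because both dyes are cations that accumulate in polarized mitochondria, although their rates and residual signals may differ.

Could the addition itself dim the cells? The medium is warm and contains dye at the loading concentration, so equilibrium should barely shift. Any shear or focus disturbance also occurs in vehicle dishes, so it cannot explain a sustained, FCCP-specific fall.

Pipette gently and use low, fixed laser power, exciting thioflavin T near 445 nm and TMRM near 561 nm. Subtract background, normalize each cell to its first two frames, and average within each dish. Compare FCCP with vehicle for each dye, treating the three days as your replicates.

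A fall in both dyes supports thioflavin T as a potential reporter under these conditions. If only TMRM falls, thioflavin T is not tracking potential on this timescale.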